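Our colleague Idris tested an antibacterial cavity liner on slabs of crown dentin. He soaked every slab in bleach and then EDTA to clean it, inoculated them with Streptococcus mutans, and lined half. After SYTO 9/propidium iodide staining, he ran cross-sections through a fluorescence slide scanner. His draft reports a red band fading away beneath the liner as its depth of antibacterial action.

That band could come from his cleaning step. Bleach is NaOCl, which, especially alongside EDTA, can leave even sterile dentin staining red in a gradient that resembles killing. Washing cannot undo the damage. Idris should remake the slabs using saline, brief sonically activated 17% EDTA and ultrapure water. Because the effect is sparsely documented, he should also scan uninoculated, lined slabs prepared each way at identical settings. Any red there is background. Until then, neither band depth nor red/total fluorescence establishes what the liner killed.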